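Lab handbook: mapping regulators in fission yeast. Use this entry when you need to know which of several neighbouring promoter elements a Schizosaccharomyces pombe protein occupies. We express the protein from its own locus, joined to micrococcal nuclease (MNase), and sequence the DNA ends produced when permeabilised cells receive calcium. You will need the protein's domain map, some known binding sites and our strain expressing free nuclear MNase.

1. **Copy the whole established linker.** Use all of its roughly 33 residues, followed by mature MNase (residues 83–231). The triple FLAG epitope and cloning residues contribute reach, so keep them even if you never plan a blot. Trimming them to tighten cuts can leave the pattern unchanged or eliminate cleavage.

2. **Inspect both ends of the protein.** Note what separates each from the DNA-binding domain. A long flexible tail makes linker trimming largely irrelevant, while a domain holding the terminus away from DNA may make the long linker essential. For a different pattern, try the opposite terminus, which can turn one-sided cutting into symmetric cutting.

3. **Check cleavage before making further strains.** Run genomic DNA from samples with and without calcium. A working fusion of an abundant factor should give a smear by about 2.5 minutes, when free MNase barely does. Healthy growth and a full-length band do not show that the enzyme reaches DNA.

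4. **Collect samples from 10 to 60 seconds.** Choose the best signal over background at known sites, often 30–40 seconds for abundant factors. Minutes of digestion add background and weak-motif sites.

5. **Normalise and subtract.** Multiply fragment-end counts at each base by genome size divided by mapped fragments. Subtract free MNase counts treated identically, because accessible DNA is cut even without targeting.

6. **Learn what one site looks like.** Average the signal over strong, isolated motifs in the same orientation. One protein may cut on one flank, on both, or also within a bipartite motif. Interpret clusters using this profile and individual motif mutations, since three peaks can come from one site.

These timings and the linker advice come from a few budding yeast factors, so verify them in S. pombe. Insufficient reach is an unproven explanation for failure, and some proteins tolerate short linkers. Test one only alongside the long default.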